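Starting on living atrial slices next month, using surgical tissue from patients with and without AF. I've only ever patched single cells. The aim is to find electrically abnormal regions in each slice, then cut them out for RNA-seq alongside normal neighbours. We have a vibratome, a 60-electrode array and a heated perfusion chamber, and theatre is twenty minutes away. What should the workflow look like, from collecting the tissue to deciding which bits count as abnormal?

Collect tissue straight into cold cardioplegia or Tyrode's with 30 mM BDM, asking for a piece free of clamp and diathermy damage. Twenty minutes' transport is fine. Mount it on agarose, epicardium down, and cut 300 to 400 µm slices along the fibres at 4°C, advancing at about 0.03 mm/s. Practise on pig atrium first, because trabeculated tissue tears easily.

Rewarm gradually and wash out the BDM for at least 30 minutes in oxygenated Tyrode's, at about 4 mL/min and 35 to 37°C. Hold the slice under a harp and pace at twice threshold at 1, 2 and 3 Hz, then 4 Hz if 1:1 capture holds, from two directions.

Define abnormality beforehand. I'd start with conduction below half the slice median for that direction and rate, or reproducible block or fractionation, across at least three adjacent electrodes. In intact atria, some regions slow and lose voltage only at fast rates. Slices may differ, so compare your slowest and fastest runs, label rate-dependent regions separately, and choose neighbours that stay normal in both. Low amplitude alone often means poor contact or cutting damage, so reseat the slice and check that the abnormality follows the tissue. If the array is too coarse, use optical mapping.

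Photograph the slice on the grid, take 1 to 2 mm punches from abnormal and normal regions together, and snap freeze them. Pilot the RNA yield with a low-input kit, and analyse pairs with patient as the biological replicate. Keep the adjacent slice for histology, since expression differences may simply reflect more fat or fibroblasts.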